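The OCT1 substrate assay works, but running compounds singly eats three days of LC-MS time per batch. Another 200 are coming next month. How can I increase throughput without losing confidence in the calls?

I'd keep incubating compounds singly, then pool the extracts in groups of four to six for LC-MS. That cuts injections by the same factor without compounds competing for OCT1. Pool OCT1 and empty-vector samples separately using identical groupings, and keep replicates independent.

Choose groups with precursor masses at least 4 or 5 Da apart, avoiding compounds that could form one another by metabolism or in-source fragmentation. Use scheduled MRM with at least 12 points across each peak. Pooling dilutes each analyte, so check that the empty-vector signal remains quantifiable, since that denominator is usually what makes a ratio unreliable. Run weak responders singly, or dry down and reconstitute their pools.

Next, trim the injections themselves. Screen at one concentration and time, such as 2.5 µM for two minutes, in triplicate. Peak area ratios to internal standard, normalised to protein, are enough within the linear range, so save full calibration curves for follow-up. For 200 compounds, pools of five give 240 sample injections, or about 12 hours at three minutes each before blanks and QCs. A short gradient on a 50 mm column usually suffices, with polar cations grouped for HILIC.

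Before the compounds arrive, compare pooled and single results for about 20 you've already tested, including weak substrates and negatives. Put a known substrate on every plate and retain the individual extracts. Keeping your validated cutoff, say twofold over empty vector, reinject borderline results of about 1.5 to 3 singly, and confirm important hits in a fresh incubation with an OCT1 inhibitor.

If instrument time is still limiting, competitive counterflow with labelled MPP+ can prioritise compounds without MS. It can miss substrates that are slowly transported or that inhibit probe efflux, so confirm negatives by direct uptake before calling them non-substrates. I wouldn't triage by ASP+ inhibition, because many inhibitors aren't transported and low-affinity substrates may barely inhibit.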